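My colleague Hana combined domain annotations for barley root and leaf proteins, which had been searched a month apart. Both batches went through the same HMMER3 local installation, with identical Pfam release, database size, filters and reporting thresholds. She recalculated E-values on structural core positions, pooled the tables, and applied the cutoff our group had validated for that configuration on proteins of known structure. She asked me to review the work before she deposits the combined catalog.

Hana's single cutoff is appropriate. Pooling rescored hits becomes a problem when some come from HMMER2 glocal and others from HMMER3 local. Those searches differ in alignment mode, statistics and what they report, and HMMER3's wrong-superfamily hits tend to look more significant on fold-critical residues. Each program then needs its own threshold, with HMMER3's tentatively two to three orders of magnitude tighter.

Here, one program in one configuration produced both batches, and the threshold was established for that configuration. A protein would receive the same score whichever batch it was in. Neither the tissue nor the date calls for a second calibration.

She can finish in the usual way.

1. Concatenate the two tables, keeping the protein identifier, tissue, model, alignment coordinates and rescored E-value, so that every annotation can be traced.
2. List separately any hits to models that have no fold-critical positions. A core score cannot assess these, so they should not be described as having failed it.
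3. Apply the group's existing cutoff to all remaining rows, as she has done.
4. Collapse duplicate entries where the same protein, model and coordinates occur in both batches, and retain both tissue labels. These entries repeat one calculation and do not provide independent support.
5. Keep model coverage beside each accepted hit, so that users can tell a short local match from a complete domain.
6. Record the software version, library release, search settings and cutoff, along with the numbers of hits reported and accepted. If she quotes the group's false-positive rate, she should define it as the share of reported wrong hits that pass, since it does not give the share of her catalog that is wrong.

The cutoff will need revisiting if the group changes its version, library, filters or reporting thresholds. None of these changed, so she can deposit the catalog.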